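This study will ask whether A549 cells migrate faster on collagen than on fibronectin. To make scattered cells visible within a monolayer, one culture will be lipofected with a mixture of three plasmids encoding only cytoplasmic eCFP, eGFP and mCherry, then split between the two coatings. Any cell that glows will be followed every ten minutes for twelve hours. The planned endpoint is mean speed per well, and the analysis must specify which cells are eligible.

The usual rule is to accept every fluorescent cell, and its flaw is that cells lipofected with three plasmids often show only some of them. That flaw matters when a conclusion requires all three products in one cell. These plasmids supply only labels, and any one color makes a cell trackable, so the rule is sound here. Speed will be calculated as path length divided by elapsed time, averaged within each well and compared between coatings. All trackable fluorescent cells will be included, whatever their combination of colors.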